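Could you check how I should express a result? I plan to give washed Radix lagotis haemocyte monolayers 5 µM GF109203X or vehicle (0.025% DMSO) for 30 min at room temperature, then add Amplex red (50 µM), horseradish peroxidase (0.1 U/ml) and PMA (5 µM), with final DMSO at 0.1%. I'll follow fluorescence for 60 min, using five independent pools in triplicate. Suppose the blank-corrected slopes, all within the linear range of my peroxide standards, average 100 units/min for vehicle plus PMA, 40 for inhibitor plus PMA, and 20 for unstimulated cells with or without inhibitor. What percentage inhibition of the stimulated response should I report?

The quantity you want is the part of the signal that PMA adds, so each stimulated slope needs its matching unstimulated slope subtracted. That gives 100 − 20 = 80 units/min with vehicle and 40 − 20 = 20 units/min with inhibitor.

One possible concern is that the DMSO pre-incubation itself changes peroxide output. However, both arms receive 0.025% and finish at 0.1%, so any solvent effect is shared. To distort the percentage, DMSO would have to alter the cells' sensitivity to the inhibitor appreciably, which is unlikely at such low concentrations.

GF109203X is also coloured and fluorescent, so it could conceivably interfere with the readout. A constant fluorescence offset would not change a slope, though, and quenching or peroxidase inhibition strong enough to explain the fall from 100 to 40 should also have lowered the unstimulated rate. That stays at 20, which argues against meaningful interference.

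Report 75% inhibition of the PMA-stimulated response, calculated as 100 × [1 − (40 − 20)/(100 − 20)]. The alternative figure of 60% describes the fall in total peroxide production, including the basal output that the inhibitor leaves untouched. Average the triplicates, calculate the percentage for each pool, and give the mean and its uncertainty with n = 5, noting that this mean may differ slightly from the value obtained from the grand averages. You could write, "GF109203X (5 µM) inhibited the PMA-induced increase in hydrogen peroxide production rate by 75% relative to vehicle, without affecting the basal rate."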